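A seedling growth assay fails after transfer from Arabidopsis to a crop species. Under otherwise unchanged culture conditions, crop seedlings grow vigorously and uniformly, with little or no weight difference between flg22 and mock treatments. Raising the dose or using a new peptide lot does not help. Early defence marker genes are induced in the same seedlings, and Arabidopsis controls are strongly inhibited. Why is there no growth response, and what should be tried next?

Most likely, the seedlings perceive flg22 but the assay conditions hide its effect on growth. Marker induction shows that the receptor works, the Arabidopsis controls validate the peptide, and vigorous, uniform growth rules out poor culture or noise. Inhibition needs sustained signalling in growing tissue, which early markers do not demonstrate.

The causes worth considering, in the order I'd test them, are these:

1. Sucrose in the medium masks the effect. Arabidopsis responds despite the usual 1%, but it can hide inhibition in poppy, perhaps by offsetting the cost of defence. Other crops need checking individually. If your treatment medium contains sucrose, compare mock and flg22 with and without it, holding MS strength and medium replacement constant. Leave it out if that gives healthy mocks and reproducible inhibition.
2. Seed reserves or existing biomass mask the effect. A large seedling can grow for days on stored material, and whole weight hides changes in the roots. Start treatment just after radicle emergence, mark the root tip, and measure new root growth and separate root and shoot weights, excluding seed and cotyledons. For large seeds, extend the assay or trim the storage tissue equally in both treatments.
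3. Exposure is too brief. Larger seedlings and their microbes can degrade peptide quickly enough that a higher single dose adds little time. Replace the medium with fresh 1 µM flg22 every day or two, use more volume per seedling, and keep the growing roots in contact with it.
4. Defence is only weakly coupled to growth in this genotype. Signalling may be transient, or the receptor scarce in growing tissues. Try several cultivars and a second elicitor, ideally one of the crop's own Pep peptides. Avoid elf18 outside the Brassicaceae, which alone have its receptor.

If sucrose isn't the cause, one experiment should separate the rest. Compare newly germinated seedlings with those of the usual age, each given a single dose or daily replacement, with matched mocks and about 15 seedlings per group. Inhibition only in young seedlings or roots points to masking by reserves or biomass, while rescue by replacement points to peptide loss. You can confirm loss by testing spent medium in an Arabidopsis ROS assay against peptide medium incubated without plants.

If young, repeatedly dosed seedlings still match their mocks in sucrose-free medium, stop optimising. Report perception without detectable growth inhibition under these conditions, and use marker genes, ROS or ethylene for this crop.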